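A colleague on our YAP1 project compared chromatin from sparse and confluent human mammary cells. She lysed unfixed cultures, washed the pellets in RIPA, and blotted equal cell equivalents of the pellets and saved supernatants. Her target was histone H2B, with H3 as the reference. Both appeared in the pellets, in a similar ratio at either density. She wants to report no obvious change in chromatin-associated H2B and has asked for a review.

Her preparation suits her question. Extraction becomes a concern for weakly or indirectly bound regulators such as YAP1, which can leave chromatin during lysis and washing. Even for YAP1, ordinary fractionation checked against immunofluorescence is the starting point for localization. Crosslinking intact cells with cleavable DSP is warranted when visibly nuclear YAP1 blots as soluble, or when its binding must survive harsh washes. It then holds YAP1 in the pellet while 6 M guanidine removes actin and most other background.

Here the target is H2B. It is a core histone with DNA wrapped around it, and it stays in nucleosomes at ordinary salt concentrations. No crosslinking is needed, and she should finish in the usual way.

1. Grow independent replicates at both densities, and count a parallel dish for each.
2. Rinse with cold PBS and lyse on ice with protease inhibitors, keeping the buffer volume per cell constant.
3. Pellet the chromatin in the cold and wash all samples identically, continuing to save the supernatants.
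4. Sonicate the pellets in reducing sample buffer and heat them, so that viscous DNA does not distort loading.
5. Run equal cell equivalents on a high-percentage gel. Include a dilution series, since abundant histones easily saturate detection.
6. Probe for H2B and H3, and use a cytoplasmic marker to assess carryover.
7. Divide H2B by H3 within each replicate and compare densities. Inspect each signal per cell as well, because a ratio hides changes shared by both histones.

If the replicates agree within the linear range, her conclusion stands as worded.

Retained histones would not validate a later YAP1 blot of these pellets. Labs report mixed experience with YAP1 loss, for unknown reasons, so that experiment would need its own check against matched staining and crosslinked samples. The H2B report can go ahead without it.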